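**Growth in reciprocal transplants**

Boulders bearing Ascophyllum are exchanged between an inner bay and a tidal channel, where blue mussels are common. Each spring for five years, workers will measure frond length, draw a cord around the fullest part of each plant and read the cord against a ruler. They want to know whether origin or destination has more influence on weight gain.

A cord reading arises from everything inside the loop, including any mussels lodged among the fronds. Channel plants could thus appear to gain weight without growing, while freeing their byssus-bound shoots would tear real growth away.

From the first visit, loop the cord around all shoots 2–3 cm above the holdfast, leaving the canopy undisturbed. Calibrate log mass against the log of length times this girth, using spare plants. The fit is poorer, but the measurement remains usable after settlement. Evidence for the canopy errors is only observational, so note fouling at both destinations.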